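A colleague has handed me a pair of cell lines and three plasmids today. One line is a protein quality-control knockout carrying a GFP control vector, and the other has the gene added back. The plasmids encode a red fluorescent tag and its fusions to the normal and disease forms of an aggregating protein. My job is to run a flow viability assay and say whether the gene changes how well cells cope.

Most people would divide disease-form viability by tag viability and compare the lines, and that was my first thought too. But it assumes that the tag costs both lines nothing. Cells short of quality control might die from making any extra protein. My denominator would then drop only in the knockout, flattering its survival and leaving little for the add-back to correct. Using the normal form carries the same risk.

Above all, then, I need a baseline without plasmid. Each line gets four conditions: reagent alone, tag, normal form and disease form. I will also ask for wild-type cells and the knockout from before transduction, because acquiring a GFP vector can change what a knockout tolerates. The evidence for that is slim and does not single out GFP as the cause, so I should test it here.

I will measure dye exclusion with a reading at 48 hours, gating transfected samples on red fluorescence. Reagent-only cells have no red signal and get just the other gates. Since those populations differ, I will also check my conclusion with one common set of gates.

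Next I will look at the raw baselines, in case the reagent hits the lines unevenly. Then I will compute N = V(construct) / V(reagent only), with V the viable fraction, separately in each line and for all three plasmids.

N(tag) settles the denominator. If it is about one throughout, I can use the tag and gain the benefit of comparing transfected cells with transfected cells. If not, I report N with the controls in the same figure.

Because N(disease) = [V(disease) / V(tag)] × N(tag), I can see where any difference lies. Equal bracketed terms cannot show that the gene is irrelevant until I have compared N(tag).

Finally, I must word the claim carefully. Controls that recover with the add-back point to protection from expression stress generally. To implicate the mutation, I need the disease form to be more toxic than the normal one.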